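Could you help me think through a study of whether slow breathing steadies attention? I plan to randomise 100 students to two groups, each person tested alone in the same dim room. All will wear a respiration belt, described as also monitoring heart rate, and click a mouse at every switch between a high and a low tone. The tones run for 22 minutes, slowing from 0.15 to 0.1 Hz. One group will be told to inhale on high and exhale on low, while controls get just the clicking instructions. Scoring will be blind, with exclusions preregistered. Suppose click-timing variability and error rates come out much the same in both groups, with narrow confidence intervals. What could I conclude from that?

A control student sits in a dim room, breathing at roughly 12 to 18 breaths per minute, and hears a tone switch every three to five seconds. The rhythm might draw breathing along with it, giving controls the intervention too. However, following it would mean dropping to nine and eventually six breaths per minute, with considerably deeper breaths. That usually takes deliberate effort, and nothing directs this student to breathe differently. Some may drift into step or time occasional breaths to clicks, but erasing a real effect would require a large share to sustain the slow pattern. That is unlikely, and the belts would show it directly.

An instructed student spends the first minutes coordinating breaths with tones, then settles into a gradually slowing rhythm. Attention is measured while that breathing continues, so there is no delay in which the state could wear off. This student does have an extra task, which could distract from clicking or help to time it. Since the breath reverses on the same cue as the click, the cost is probably small and unlikely to cancel a substantial benefit. Meanwhile, both groups face 22 monotonous minutes, enough for lapses to emerge and for an improvement to show.

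The reasonable conclusion is that pacing breathing at six to nine breaths per minute gave no meaningful improvement in click-timing consistency or errors over hearing and responding to the same tones. Once the belt records confirm the expected separation in breathing rates, this is an informative null result, excluding benefits larger than the confidence limits. It applies to a single session of this task in students, and leaves longer training and other kinds of attention untested.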